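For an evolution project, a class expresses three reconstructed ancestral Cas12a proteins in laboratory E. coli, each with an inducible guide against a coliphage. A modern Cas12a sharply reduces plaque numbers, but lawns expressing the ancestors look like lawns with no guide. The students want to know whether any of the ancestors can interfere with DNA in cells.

**How does a plaque arise?**

It grows through repeated infections, which may overrun partial defence. Weak ancestors could therefore look inactive.

**What should the class measure instead?**

They should count transformants, each reflecting plasmid establishment in one cell. Induce before preparing competent cells, then deliver empty, target and escape-mutant plasmids separately, using three independent batches.

**What would demonstrate activity?**

Log10(empty/target efficiency) should reproducibly exceed the no-guide value, while the escape plasmid transforms normally. The sensitivity advantage has only slim support, from Cascade, so test a known weakened Cas12a alongside.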